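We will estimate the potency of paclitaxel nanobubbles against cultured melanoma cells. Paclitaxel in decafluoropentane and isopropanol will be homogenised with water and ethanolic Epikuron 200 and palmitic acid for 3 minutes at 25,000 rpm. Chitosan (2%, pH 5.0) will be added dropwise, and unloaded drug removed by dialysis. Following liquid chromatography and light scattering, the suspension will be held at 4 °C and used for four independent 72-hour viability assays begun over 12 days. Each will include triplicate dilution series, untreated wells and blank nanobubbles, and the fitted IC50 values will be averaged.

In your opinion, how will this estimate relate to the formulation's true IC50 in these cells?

Let's ask whether the suspension we dose on day 12 still matches the one we measured. First, could the core disappear? A true gas bubble this small would be fragile, but decafluoropentane boils near 55 °C, so at 4 °C we really have coated liquid droplets. In a closed, well-filled vial, saturating the water and headspace takes little material, and the charged chitosan coat opposes aggregation.

Next, could the drug leak or decay? Paclitaxel dissolves in water at roughly 1 µg/ml or less. If our stock holds a rough 100 µg/ml or more, the water saturates after about 1% has escaped. Further loss needs a sink, such as growing crystals. That is possible, but we would have to lose about half the sampled dose to double the IC50, and resuspended fine crystals would redissolve at nanomolar dilution. Hydrolysis is slow in cold, mildly acidic conditions, so 12 days should cost little. Dialysis losses are already covered by the subsequent chromatography.

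Finally, could the carrier kill cells itself? At 10 nM we have about 9 ng/ml of drug, so even a hundredfold excess of carrier is below 1 µg/ml. That is unlikely to matter, and our blanks would reveal it.

We should therefore expect the average to approximate the formulation's true 72-hour IC50, within ordinary assay scatter and without substantial storage bias. We should keep the vial sealed, resuspend before dosing, and use the measured drug concentration. A steady rise across the four assays would signal ageing, but I don't expect one.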